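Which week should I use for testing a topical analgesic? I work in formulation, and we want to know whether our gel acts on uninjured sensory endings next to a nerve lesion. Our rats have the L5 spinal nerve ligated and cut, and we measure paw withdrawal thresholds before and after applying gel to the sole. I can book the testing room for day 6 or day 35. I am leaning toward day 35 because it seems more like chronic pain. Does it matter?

Book day 6 if your claim is about uninjured endings. By day 35, the gel could also be reaching regenerated L5 endings. That nerve can grow past the outside of a secure ligature, conduct from the sciatic by two weeks and return to the paw by three to four. A threshold shift looks the same whichever endings are affected.

To check your margin, divide the distance from lesion to sole by 4 mm/day. For 100 mm, that gives roughly 25 days, so day 6 is comfortably early.

If you also want day 35, use a fixed spot in L4 territory, though dermatome overlap means this offers no guarantee. Give companion rats DiI in the paw right after transection, and examine their L5 ganglia on day 35. Labeled neurons indicate reinnervation. Look under the knot with a dissecting microscope too, since the new strand can be nearly invisible. Use the same surgeon, because regrowth may vary with technique.

It is unproven that these fibers trigger withdrawal, but until you exclude them, say the late effect may involve spared or regenerated afferents.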